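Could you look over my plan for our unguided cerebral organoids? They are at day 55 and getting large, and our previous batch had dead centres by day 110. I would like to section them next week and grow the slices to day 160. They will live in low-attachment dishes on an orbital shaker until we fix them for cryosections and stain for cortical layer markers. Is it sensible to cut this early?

Your slices remain in suspension right up to fixation, and that settles it. Cutting ahead causes trouble when slices must later stick to coated glass, because days of floating can cost them their adhesion. For that purpose, you would tolerate a dead core and cut 1–3 hours before plating. Your tissue never needs to attach.

Go ahead next week. Embed in 3% low-melt agarose, section in ice-cold buffered saline, and return the slices to the shaker with regular feeding. Early cutting improves oxygen and nutrient access, which helps limit necrosis.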